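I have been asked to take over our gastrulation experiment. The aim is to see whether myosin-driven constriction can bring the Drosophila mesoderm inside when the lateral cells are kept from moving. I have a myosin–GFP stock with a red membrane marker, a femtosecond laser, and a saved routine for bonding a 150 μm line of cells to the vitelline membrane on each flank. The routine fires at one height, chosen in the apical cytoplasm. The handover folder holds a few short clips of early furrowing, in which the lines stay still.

I need these lines to hold for all of invagination, so the firing height is my first concern. A focus only 2–5 μm under the tissue surface makes a bond that resists for a while and then gives way. For a lasting one, I have to hit the contact between cells and vitelline membrane, where the laser presumably fuses them. A single height is also a problem on a curved egg, because the depth will vary along the line.

Do the clips tell me otherwise? They cannot. The flanks only begin their main shift, around 35 μm, about six minutes after ventral cells lose a fifth of their apical area. Before then, a poor bond looks as good as a sound one. If mine failed later unnoticed, I could wrongly credit constriction alone with internalizing the mesoderm.

Here is what I will do.

1. I will replace the fixed height with positions that follow the apical surface, as close to the membrane as I can get.
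2. I will check that the beam is at 1,030 nm and 50 MHz and fills the back aperture of the 1.1 NA water objective. I will start with about 200 mW there and 40 ms per exposure. Different optics would mean recalibrating.
3. I will run each line parallel to the anterior–posterior axis, allowing about 12–20 seconds.
4. I will image through the full invagination period and cut kymographs across the left and right lines separately.
5. I will log any resumed ventral movement as release and end the constrained analysis there. One loose side may be enough for late invagination.
6. If lines come loose, I will revisit depth before touching power.

With both lines intact, I expect constriction but no internalization between them. Still, the depth rule is unquantified experience, and tissue can tear free, so I will verify every embryo.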